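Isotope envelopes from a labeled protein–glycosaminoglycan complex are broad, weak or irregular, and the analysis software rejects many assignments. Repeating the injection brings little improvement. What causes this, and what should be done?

The likeliest cause is a heterogeneous complex, particularly if the glycosaminoglycan is long and highly sulfated. One chain binds several proteins, forming clusters or aggregates that exchange at different rates and digest poorly. Reinjecting just samples the same mixture. Switch to a size-defined oligosaccharide of six to twelve sugars, label at about 1 µM protein in 150 mM NaCl, and use enough ligand for 90% occupancy after dilution into D2O.

If you need full-length heparin, titrate from about five proteins per chain, since even equimolar heparin can protect everything and spoil the spectra. Label for 30 seconds or less to catch local protection. This may not suit every protein, so confirm binding and compare coverage, envelopes and uptake with free protein.

The next possibility is interference after the quench. Sulfates stay charged at pH 2.5, so the sugar can precipitate protein, hold on to basic peptides and suppress ionization. Use less ligand and try a quench giving 2 M guanidine hydrochloride. If needed, add protamine as a scavenger or capture the sugar on a strong anion exchanger, checking peptide recovery and back exchange.

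You can separate these causes without deuterium. Compare free protein, the complex, and protein that receives the sugar only at the quench. Poor recovery after late addition shows a workup problem. Also check the unquenched complex by light scattering, or spin it for ten minutes at 16,000 g and measure the soluble protein. Large particles or a pellet indicate aggregation, and you may have both problems.

If those tests are clean, inspect the raw spectra. Carryover produces a low-deuterium shoulder and appears in blanks, so add washes. Overlapping ions usually spoil just one charge state, so use another or adjust the gradient. Reproducible bimodality in overlapping peptides from one region suggests partial occupancy if more ligand removes it, and EX1 exchange or distinct bound states if it persists. Fit those envelopes as two populations, for example in HX-Express. If the free protein also looks poor, check the protease column, trap and spray first.

Don't loosen the software's criteria to rescue assignments, because distorted envelopes give misleading uptake values. If no soluble, digestible complex can be made, map the site by NMR or by mutating basic residues and measuring binding.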